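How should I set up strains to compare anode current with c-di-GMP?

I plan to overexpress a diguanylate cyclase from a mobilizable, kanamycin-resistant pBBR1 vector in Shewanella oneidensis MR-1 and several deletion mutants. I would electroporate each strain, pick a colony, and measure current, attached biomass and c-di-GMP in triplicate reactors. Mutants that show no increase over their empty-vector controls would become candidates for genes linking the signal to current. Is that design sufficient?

Best answer: Verify the plasmid inside each strain, and start your replicates from separate clones. Three reactors grown from one colony share any defect in its plasmid, so an inactive cyclase could look like a reproducible host effect.

My reason comes from Pseudomonas putida, where rearrangements of some pBBR1 plasmids carrying the cyclase gene rup4959 have been described after electroporation but not conjugation. I cannot tell you that Shewanella behaves likewise, so examine your construct after either route.

1. Sequence one stock and use it throughout.

2. Since you prefer electroporation, put that stock into wild-type MR-1 both that way and by mating. A diaminopimelate-requiring donor such as E. coli WM3064 is convenient. Mate on supplemented LB, then select on kanamycin without the supplement to remove the donor.

3. Screen about 50 clones per route with a cheap readout that responds to your cyclase, such as a validated microplate biofilm assay.

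4. Digest plasmid from weak clones and a few strong ones beside the input DNA. Keep electroporation if all its clones respond and the digests are normal. Otherwise use mating, and recheck the stock first if mated clones are altered too.

5. Sequence plasmid from the clones destined for reactors, since digests overlook small changes. Low c-di-GMP alone cannot tell you whether the construct or the host is responsible.

6. For any unresponsive mutant, grow it without kanamycin, identify sensitive colonies and confirm by extraction that the plasmid has gone. Mate in a fresh copy and screen 50 or more exconjugants to reveal any mixture. Retest verified representatives on electrodes.

7. Complement deletions whose defect persists, and name a gene only when rescue is clear.

Run the wild-type delivery comparison first, and reserve the reactors for independent clones with confirmed plasmids.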